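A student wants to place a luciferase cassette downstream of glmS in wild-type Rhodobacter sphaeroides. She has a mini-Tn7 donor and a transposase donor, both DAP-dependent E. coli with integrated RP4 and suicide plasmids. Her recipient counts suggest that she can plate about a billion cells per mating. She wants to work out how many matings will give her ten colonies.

A hasty estimate would borrow another species' frequency and promise plenty of colonies. Here, the three-strain mating can give none.

Expected colonies equal N × f, where N is recipients plated and f is resistant CFU divided by total recipient CFU. An integrant requires both plasmids to arrive and transposition to occur before they disappear. Thus f is roughly the probability of joint delivery times the probability of subsequent insertion. Repeating matings raises only N, so she should first raise f.

She should add a DAP-dependent pEVS104 helper strain, which improves recovery despite the donors' RP4, by an unknown mechanism. She can mix washed OD600 3 cultures, using 1 mL recipient, 200 µL transposase donor and 400 µL each of transposon donor and helper, then mate at 30°C on DAP agar and select without DAP.

Pre-expressing tnsABCD from a pBBR1 plasmid in the recipient removes the dependence on briefly supplied transposase and raises f substantially. Unselected growth and patching then yield plasmid-free integrants.

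Evidence is sparse, so she should measure f herself and run at least 10/(N × f) matings.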